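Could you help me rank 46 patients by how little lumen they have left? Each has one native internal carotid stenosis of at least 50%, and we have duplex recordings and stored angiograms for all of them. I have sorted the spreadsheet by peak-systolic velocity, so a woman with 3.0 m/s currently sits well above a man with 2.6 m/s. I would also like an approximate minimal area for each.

Add a column for lesion length before you rank anyone. From about 7 mm upward, longer stenoses show faster jets at the same area, so your sort will exaggerate their tightness.

1. Measure the entire narrowing, L, in millimetres on the diastolic angiographic view where it looks longest.
2. Take the highest peak-systolic (PSV) and end-diastolic (EDV) velocities in m/s.
3. Calculate area in mm² as both 0.31 × L/(PSV − 2.02) and 0.12 × L/(EDV − 0.63). Remeasure if they differ markedly.
4. Set aside results with denominators near or below zero, or areas exceeding the normal distal lumen. Flag lesions under 7 mm.

If her lesion is 22 mm long and his is 9 mm, she has roughly 7 mm² and he has 5 mm², reversing your order.

Leave out near-occlusions, heavy calcification and contralateral stenoses of 50% or more. Laboratories disagree about the length effect, so check a subset against intravascular ultrasound or angiographic densitometry. These rough estimates should never determine treatment alone.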